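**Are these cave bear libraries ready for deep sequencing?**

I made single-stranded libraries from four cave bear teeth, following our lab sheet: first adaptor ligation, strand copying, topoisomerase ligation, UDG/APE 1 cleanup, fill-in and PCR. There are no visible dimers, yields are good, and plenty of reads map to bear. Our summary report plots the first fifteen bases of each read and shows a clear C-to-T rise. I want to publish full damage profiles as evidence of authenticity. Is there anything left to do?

Plot substitutions from the 3′ end too. Single-stranded libraries should show rising C-to-T there as well, but yours may be flat despite everything else looking good.

Your cleanup cuts at uracil, whether in dimers or in bear DNA. Although you copied first, that copy lacks its second adaptor sequence until fill-in, so protection is not assured. Why only the 3′ signal suffers is unknown, and the evidence is confined to one protocol and few extracts. If that end is flat, rebuild from the same extract before doubting the teeth:

1. Swap the uracil near the first adaptor's 5′ end for a dSpacer, an abasic analogue. Keep the adaptor short, 5′-phosphorylated and HPLC-purified.
2. Ligate, copy, attach the second adaptor and purify, but drop UDG and APE 1.
3. Give the PCR mix five minutes at 72°C before denaturing. Both copying and amplification need uracil-tolerant polymerases.
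4. Compare shallow reads from the old and new libraries at both ends.

Run a blank and serial dilutions too, as dSpacer controls dimers less well than digestion at the lowest inputs.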